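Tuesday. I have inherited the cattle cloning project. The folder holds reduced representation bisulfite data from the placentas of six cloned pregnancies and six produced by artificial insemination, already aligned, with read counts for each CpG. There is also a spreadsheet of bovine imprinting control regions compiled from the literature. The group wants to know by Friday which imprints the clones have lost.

My instinct is to filter on the spreadsheet, but its coordinates are estimates and these libraries cover small patches. If a patch sits just past an edge, I could throw away nearly everything informative and then blame the sequencing.

So I will test genome-wide first, requiring 20 reads in every placenta, a 25-point difference and q ≤ 0.01. Then I need a picture of each locus with all covered CpGs, any spaces between entries, and 2 kb either side. I am looking for half-methylated DNA in controls that is largely unmethylated in affected clones. Where that fills a space, I merge. Where it runs past an edge across replicates, I extend to its last CpG. Padding everything would only mix in nonimprinted DNA.

With boundaries frozen, I will average 100 × methylated/total reads over all CpGs passing the depth filter, significant or not. Friday's table gets scores and site counts before and after revision. Since these placentas also chose my edges, the loss could be overstated, and important revisions need checking in other animals.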